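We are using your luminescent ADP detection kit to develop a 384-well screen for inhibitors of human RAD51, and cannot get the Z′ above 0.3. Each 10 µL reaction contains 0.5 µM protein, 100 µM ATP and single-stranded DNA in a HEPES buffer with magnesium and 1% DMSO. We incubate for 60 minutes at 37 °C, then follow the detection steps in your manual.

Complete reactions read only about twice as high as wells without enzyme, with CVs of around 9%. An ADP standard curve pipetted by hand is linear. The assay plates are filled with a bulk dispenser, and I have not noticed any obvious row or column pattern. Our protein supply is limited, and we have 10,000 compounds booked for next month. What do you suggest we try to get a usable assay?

The likeliest problem is too little ADP relative to background. With a twofold window and 9% CVs, Z′ is about 0.2, whereas a fourfold window at the same CVs gives 0.55. Human RAD51 is slow, at roughly 0.1 to 0.3 turnovers per minute, so you are probably converting only 3 to 9% of the ATP.

First, run one plate with buffer alone, ATP alone, ATP/ADP standards totalling 100 µM, and 16 wells each of complete and no-enzyme reactions, filled both by hand and by dispenser. Then work through these changes:

1. Reduce the background. If ATP alone reads far above buffer, suspect contaminating ADP or incomplete ATP depletion. Use ultrapure ATP, allow the full depletion time at room temperature, and check that your magnesium meets the manual's requirement.
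2. Increase conversion without adding protein. Compare 10, 25 and 50 µM ATP at 60, 120 and 180 minutes, aiming for about 20% conversion while the time course is still nearly linear. I would start with 25 µM for 120 minutes in well-sealed plates. Lower ATP also favours finding ATP-competitive inhibitors.
3. Titrate the DNA. On long ssDNA, human RAD51 activity can peak near three nucleotides per monomer (1.5 µM for you) and then fall, so excess DNA may cost you signal. The optimum may differ with your DNA and buffer, so try your current DNA or poly(dT) at 0.5, 1, 1.5, 2, 3, 5 and 15 µM nucleotides, with a no-DNA control to confirm stimulation. Use the concentration giving the highest rate.
4. Tighten dispensing if the hand-filled wells are better. Prime thoroughly, add 0.01% Tween-20 and 0.1 mg/mL BSA to limit protein loss in the tubing, and spin after each addition, since droplets on the walls can escape ATP depletion.

At your current settings, the screen needs a little over 2 mg of RAD51 including controls, plus dead volume. Once the window improves, 5 µL reactions in white low-volume plates would halve that.

Before screening, confirm a Z′ of at least 0.5 on full DMSO plates on two days. If it stalls near 0.4, screen in duplicate at 5 µL. Either way, retest hits against an ATP/ADP mixture without RAD51 to exclude inhibitors of the detection reagents.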